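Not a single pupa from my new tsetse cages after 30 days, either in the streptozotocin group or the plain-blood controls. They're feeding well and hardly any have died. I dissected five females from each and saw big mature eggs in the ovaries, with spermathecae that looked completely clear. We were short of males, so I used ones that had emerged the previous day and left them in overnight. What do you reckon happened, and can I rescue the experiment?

Your females almost certainly weren't inseminated. Day-old males are too immature to mate effectively, and clear spermathecae with retained mature eggs are typical of virgins, since mating triggers ovulation. The identical failure in controls points away from streptozotocin.

A rescue is worth trying, although older females are much less receptive. Add well-fed males aged 7 to 10 days, one per female, for several days. Then dissect a few females, looking for sperm in the spermathecae and an egg in the uterus. If they have mated, expect larvae in roughly two weeks.

Treat those results as a pilot, because age and drug timing have changed. Start replacements now, pairing females about three days old with mature males and checking insemination early. If males are scarce, reuse them after a few days' rest.

If you want Sodalis-free offspring, start the replacements on 0.5 µg/ml streptozotocin in every meal. In Glossina morsitans, 2.5 µg/ml or more can shrink the ovaries and stop deposition after the first larva.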